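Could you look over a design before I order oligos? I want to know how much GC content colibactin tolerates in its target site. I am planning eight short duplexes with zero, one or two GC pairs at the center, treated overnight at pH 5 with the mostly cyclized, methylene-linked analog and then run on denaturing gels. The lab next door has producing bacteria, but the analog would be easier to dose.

Borrow the bacteria and an isogenic nonproducer, because your design could give the opposite answer. Bacterial colibactin at pH 7.4 tolerates one central GC pair and almost completely fails with two, whereas your analog at pH 5 crosslinks the latter robustly, most likely because it lacks the charged center. Run your zero-GC and two-GC duplexes with both agents at subsaturating doses, including vehicle controls. Test the analog at pH 5 and in the bacterial medium, then compare rankings within each agent. Unless rankings and mapped reacting bases agree, measure GC tolerance with the bacteria.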